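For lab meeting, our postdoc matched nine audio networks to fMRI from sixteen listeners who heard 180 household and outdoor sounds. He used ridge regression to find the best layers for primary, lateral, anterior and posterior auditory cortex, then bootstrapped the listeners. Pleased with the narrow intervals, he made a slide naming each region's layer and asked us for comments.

Assign the layers again using representational similarity analysis: compute 1 − Pearson r between patterns for every sound pair, then pick the layer whose dissimilarities best match each region's by Spearman correlation. Unlike regression, this cannot downweight features the brain lacks, so winners may shift in ways your bootstrap cannot show.

Correlate relative layer depths between metrics, and between listener halves within each metric. If halves agree much better, the assignment depends on the metric. Show both, and claim only what they share, perhaps just that non-primary cortex maps deeper than primary.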